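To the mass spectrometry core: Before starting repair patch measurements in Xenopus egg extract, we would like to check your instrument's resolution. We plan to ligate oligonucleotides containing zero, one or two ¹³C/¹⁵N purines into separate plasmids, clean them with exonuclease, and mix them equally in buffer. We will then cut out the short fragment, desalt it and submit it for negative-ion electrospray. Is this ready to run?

Your samples carry a physical state imposed by their assembly, which can matter whenever enzymes have a choice of outcomes. Ligated plasmids are relaxed, and in egg extract that largely conceals patches beyond 2 nt, which make up about two-thirds of products after gyrase supercoiling. The reason is probably a difference in how repair proteins gather on the DNA.

That effect needs a repair reaction, however, and your mixture goes straight from buffer to digestion. Its label content was fixed during oligonucleotide synthesis, and the excised fragment retains no supercoiling.

Please go ahead with the ligated plasmids as they are. We will calculate each mass as charge × (m/z + 1.008), and look for three resolved species about 15 Da apart, with similar peak heights.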